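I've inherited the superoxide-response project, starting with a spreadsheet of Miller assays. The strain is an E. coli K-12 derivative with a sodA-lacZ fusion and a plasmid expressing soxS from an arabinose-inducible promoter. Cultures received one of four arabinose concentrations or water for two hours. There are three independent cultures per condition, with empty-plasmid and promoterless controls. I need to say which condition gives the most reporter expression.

My first question is whether the treatment could harm the enzyme I am using as a readout. People often induce sodA with redox-cycling compounds, and oxidants can lower β-galactosidase activity by different amounts, making a strong inducer look feeble. For a panel like that, I would compare transcripts and try each agent on existing enzyme and an unregulated fusion.

Here, though, the response is switched on by making SoxS, and the only addition is arabinose. That sugar puts no oxidizing load on LacZ. The promoter's role in oxidative stress does not make its reporter vulnerable, so the ordinary calculation will do.

I'll subtract the matching promoterless background from each Miller value, then divide each arabinose result by its water control. I'll plot the individual cultures with their means, and use the empty-plasmid strain to see whether any rise depends on the supplied SoxS. Then I'll name the concentration with the highest expression, or report a plateau if the top ones are indistinguishable. The spreadsheet already holds everything I need.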